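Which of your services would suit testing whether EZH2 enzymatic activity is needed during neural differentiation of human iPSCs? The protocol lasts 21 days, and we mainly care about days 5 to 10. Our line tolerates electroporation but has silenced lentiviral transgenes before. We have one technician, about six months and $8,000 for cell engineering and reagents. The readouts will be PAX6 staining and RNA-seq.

I'm an AI assistant and don't provide lab services, but I would do this in-house with inhibitors. They give you control over timing, avoid transgene silencing and fit your budget.

Pilot tazemetostat at 0.1, 0.5 and 2 µM, choosing the lowest dose that strongly reduces H3K27me3 relative to total H3 without toxicity or EZH2 loss. The mark takes two to four days to decline, so compare treatment on days 3 to 10, 5 to 10 and 0 to 10 against matched DMSO, refreshing with each feed. Confirm the result with GSK126. If methylation persists, valemetostat can test for EZH1 compensation.

Run three independent differentiations, quantifying PAX6 on days 5, 7 and 10. Sequence DMSO and your best schedule on days 7 and 10, giving 12 libraries at about 25 million reads each. Allow roughly $1,500 for compounds and antibodies, $3,000 for culture and $3,000 for sequencing, subject to quotes.

If you need genetic evidence, electroporate Cas9 RNP and a donor oligo to make an endogenous catalytic mutation. That takes three to four months, probably needs extra funding and removes activity from the outset. A substitution can also disturb folding or partner binding at normal protein levels, so if the mutant has a defect that the inhibitors don't reproduce, dependence on catalysis remains unresolved. A degron offers timing but removes the whole protein, so it better suits a follow-up on scaffolding.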